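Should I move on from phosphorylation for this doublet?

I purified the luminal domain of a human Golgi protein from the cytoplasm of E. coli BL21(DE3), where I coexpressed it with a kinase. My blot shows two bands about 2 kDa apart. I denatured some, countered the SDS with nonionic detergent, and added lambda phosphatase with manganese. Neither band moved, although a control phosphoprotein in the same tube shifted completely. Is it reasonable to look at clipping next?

Best answer: Yes, clipping is a sensible next candidate.

A result like yours needs more caution when the protein carries N-glycans. The sugars may hide a small mobility change or keep the enzyme from the phosphate, so a doublet can survive phosphatase and PNGase F separately yet merge when given both. For such a protein, you would repeat the phosphatase treatment after deglycosylation, however well the control had worked.

Your domain was made in ordinary BL21(DE3), which does not N-glycosylate proteins, whatever sites the human version uses. PNGase F would have nothing to remove, so you can skip it. You also unfolded the substrate and showed that the enzyme worked in that tube. The usual reading applies, and phosphorylation is an unlikely explanation for the gap.

Probe with antibodies against each end of the construct, or measure the intact masses and compare them with possible truncations. Check the coding region for an internal translation start too. Just avoid calling the protein unphosphorylated, since some phosphates resist removal and many cause no shift.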